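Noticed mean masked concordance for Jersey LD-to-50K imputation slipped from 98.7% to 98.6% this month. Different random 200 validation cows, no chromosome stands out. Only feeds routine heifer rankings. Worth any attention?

No, carry on with the rankings as usual. A shift of 0.1 percentage points is about what you'd expect from drawing a different 200 cows, and rounding may make it look larger than it is. A few animals without genotyped parents can move the mean that much, and the effect on heifer rankings should be negligible.

I'd only look closer if it fell for three or four months running, or dropped suddenly by around half a point. In that case, sort the cows by individual concordance and check the worst for low call rates, parentage errors or sires missing from the reference.

If you'd like a steadier monthly figure, reuse the same validation cows, keep them out of the reference, and refresh the set yearly so it still resembles your heifers.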